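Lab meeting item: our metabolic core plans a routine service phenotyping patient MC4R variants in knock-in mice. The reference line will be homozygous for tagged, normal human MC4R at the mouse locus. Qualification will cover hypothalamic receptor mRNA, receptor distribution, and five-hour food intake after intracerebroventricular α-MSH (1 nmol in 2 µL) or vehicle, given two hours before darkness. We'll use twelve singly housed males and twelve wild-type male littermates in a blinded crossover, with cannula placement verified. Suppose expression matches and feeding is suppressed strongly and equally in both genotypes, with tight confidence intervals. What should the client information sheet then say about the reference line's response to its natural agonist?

Clients will use this line to judge whether patient variants impair signalling, so the sheet must distinguish responding to α-MSH from responding with normal sensitivity.

Surgery, injection and single housing all affect feeding, but both genotypes share them, and the blinded vehicle crossover accounts for the injection itself. Verified placement excludes missed ventricles. α-MSH also activates MC3R, although its acute suppression of feeding depends mainly on MC4R, so a strong, equal response is good evidence that the introduced receptor works.

The tag is harder to dismiss. Depending on its position, it can alter ligand binding, coupling or internalization without changing mRNA or anatomical distribution. The human receptor might also couple differently in mouse neurons. Whether the feeding test would reveal either depends on the dose.

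One nanomole in 2 µL is 0.5 mM. Diluted into roughly 40 µL of mouse cerebrospinal fluid, it is still about 25 µM, thousands of times the nanomolar concentrations that activate MC4R. Degradation and limited penetration will lower the concentration at the receptors by an unknown amount, but the response could well be on its plateau. A receptor needing ten times more agonist could then suppress feeding just as strongly, and spare receptors could conceal weaker coupling too. Tight confidence intervals would establish agreement at this dose without locating either dose-response curve. That would require submaximal doses.

A claim of normal responsiveness would therefore risk presenting a partly impaired receptor as the standard for every variant. The sheet should say: "In males, 1 nmol intracerebroventricular α-MSH suppressed five-hour food intake comparably in the reference line and wild-type littermates. This dose may be saturating. Sensitivity to lower doses or endogenous α-MSH has not been established, and altered potency at the tagged human receptor has not been excluded."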